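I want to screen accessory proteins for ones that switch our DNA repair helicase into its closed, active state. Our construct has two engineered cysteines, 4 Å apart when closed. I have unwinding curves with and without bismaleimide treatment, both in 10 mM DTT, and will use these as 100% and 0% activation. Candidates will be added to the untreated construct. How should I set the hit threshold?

Cysteines 4 Å apart can form a disulfide unaided, and it may survive 10 mM DTT. Expect your 0% sample to be largely switched on already, leaving real activators little to do. Fix that zero before choosing a threshold.

1. Make the 100% reference by reducing thoroughly, removing reductant and crosslinking immediately.
2. Assay it beside untreated construct and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. A decline confined to untreated construct suggests a disulfide, while a shared decline suggests general inhibition.
3. Take the lowest dose and shortest incubation at which untreated/crosslinked activity bottoms out. An untested first try is 100 mM, pH 8, for 30–60 minutes at room temperature.
4. Maintain that dose in every well. If your candidates cannot tolerate it, screen against a single-cysteine variant.
5. Confirm reduction by acid quenching, denaturing alkylation and mass spectrometry, since the evidence for such resistant disulfides is indirect and comes from one helicase.

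Then set your threshold from the scatter of the verified unlocked wells.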